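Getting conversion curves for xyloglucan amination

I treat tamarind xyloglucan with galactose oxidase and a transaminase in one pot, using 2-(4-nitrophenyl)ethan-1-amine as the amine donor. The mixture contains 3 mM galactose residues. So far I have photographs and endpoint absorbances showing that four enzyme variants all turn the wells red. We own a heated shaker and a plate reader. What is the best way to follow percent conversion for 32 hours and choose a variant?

Collect the red material on the plate seal and measure it there. It is a precipitate, so upright incubation or resuspension gives an opaque, only semi-quantitative mixture. On adhesive film it forms a transparent layer.

1. Set up quadruplicate 200 µL reactions in a clear 96-well plate, with your substrate and oxidation system, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks without transaminase.
2. Seal tightly with optically clear adhesive PCR film and read a baseline.
3. Shake **film side down** at 37 °C and 600 rpm, with the liquid touching the adhesive.
4. At each time point, turn the plate upright and read **through the same film** at 440 nm, averaging nine positions per well. Then invert it again. Replacing the film discards signal and makes later values too low.
5. Treat 0.1–1.0 mM pyruvate standards identically until fully reacted, about 24 hours, ideally confirming depletion by HPLC. Fit a line to their blank-corrected absorbances.
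6. Calculate product (mM) = (blank-corrected absorbance − intercept) / slope, and conversion (%) = 100 × product / initial acceptor. Say whether you count all galactose or only oxidized residues, which can differ about twofold.
7. After the last reading, peel and rinse the film, stick it on a clean plate, and read film and leftover liquid separately. If gel has retained much color, lower the oxidase until yield starts to fall.

Quantification holds up to 1.0 mM product, a third of your galactose. Beyond that, use less volume per film area and recalibrate. Compare whole curves, since a fast variant may inactivate early.

Experience covers only one film type and about a day and a half, so check your film for leaks and linearity. The signal reflects donor consumption and has little independent validation on polymers, so confirm key yields by direct product analysis.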